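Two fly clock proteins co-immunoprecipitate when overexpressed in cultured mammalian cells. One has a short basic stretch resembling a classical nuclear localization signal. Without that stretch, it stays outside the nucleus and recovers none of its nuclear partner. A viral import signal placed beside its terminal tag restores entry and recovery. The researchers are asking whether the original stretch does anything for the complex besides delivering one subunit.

Co-immunoprecipitation reflects both access and binding. Deleting a basic motif can remove both, and adding another, however distant, might restore both. Rescue therefore cannot distinguish them.

We need a change that preserves access. Importin relies chiefly on core positions one, two and four, so substitute only position three, once with alanine and once more conservatively, without any extra signal. Verify nuclear localization, then compare partner recovery with wild type and the deletion. If recovery falls, the motif contributes beyond import. If it persists, the question stays open, since the basic residues could do both jobs.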